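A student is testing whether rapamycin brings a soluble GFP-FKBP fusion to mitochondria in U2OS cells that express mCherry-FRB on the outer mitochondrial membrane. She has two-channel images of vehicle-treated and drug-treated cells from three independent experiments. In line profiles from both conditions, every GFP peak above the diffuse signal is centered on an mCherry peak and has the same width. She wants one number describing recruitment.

Within-mask intensity is the usual measure, and it fails when protein arrives on vesicles that stop beside the organelle. Here the protein is soluble and the peaks coincide, so recruited fluorescence falls inside the mask.

Let T be total cellular GFP and I be GFP within the mCherry mask, both after subtracting cell-free background. Moving an amount R into the mask changes I/T to (I + R)/T, so the fraction rises directly with recruitment. Calculate this ordinary overlap fraction for each cell, and compare conditions using the experiment means.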